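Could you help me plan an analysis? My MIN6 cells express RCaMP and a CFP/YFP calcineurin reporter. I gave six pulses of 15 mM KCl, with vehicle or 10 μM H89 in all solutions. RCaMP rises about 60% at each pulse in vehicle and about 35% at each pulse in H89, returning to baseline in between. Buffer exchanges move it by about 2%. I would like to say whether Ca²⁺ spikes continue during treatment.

An indicator reveals a spike only when the Ca²⁺ rise changes its occupancy enough to stand out from noise. Early RCaMPs have a Kd near 1 μM, so their traces can flatten under H89 while small spikes continue. A flat trace would call for sister dishes expressing high-affinity YC-Nano50 and RCaMP, without the CFP/YFP reporter, imaged with and without drug.

Your treated cells, however, answer every pulse with a reversible signal many times larger than the exchange artifact. RCaMP resolves the spikes in both conditions, so analyze the recordings you have.

Subtract background and divide each cell's red intensity by its prestimulus baseline. Count rises that coincide with KCl, recover on washout, and exceed the buffer-only response, using one threshold for both groups. Summarize the fraction of pulses answered for each dish, and align each red trace with the calcineurin ratio from the same cell.

You can report that spikes persist under H89 with smaller RCaMP responses. Because fluorescence is nonlinear in Ca²⁺, avoid converting that decrease into a percentage change in concentration.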